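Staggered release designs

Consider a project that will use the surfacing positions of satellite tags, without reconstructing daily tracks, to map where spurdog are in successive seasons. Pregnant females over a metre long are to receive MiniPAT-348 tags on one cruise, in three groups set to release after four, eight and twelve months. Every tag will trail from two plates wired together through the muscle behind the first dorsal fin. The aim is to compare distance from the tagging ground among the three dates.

A staggered design needs an attachment that lasts until its latest release date. Wires through the muscle behind the fin generally serve for four months, but they can gradually work out, and most tags left there longer should be expected to detach at roughly six to seven months. That timing reflects only one season's experience. The two later groups would then largely surface in the wrong season.

Mount the plates farther forward, below the fin, with the front wire crossing the cartilage at the start of the first dorsal spine. On females of this size, that position can carry the tag for a year.

First identify the cartilage and vertebral column in a comparable carcass. On the live shark, pass the front needle from flank to flank through the cartilage, clear of the column, and the second through the muscle behind it, in line with the plate holes. Secure two 45 × 10 × 2 mm plastic plates over 3 mm silicone pads with 0.8 mm stainless steel wire. Keep the 1 mm braided nylon harness just long enough for the tag to clear the fin. Use this forward mounting for all three groups.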